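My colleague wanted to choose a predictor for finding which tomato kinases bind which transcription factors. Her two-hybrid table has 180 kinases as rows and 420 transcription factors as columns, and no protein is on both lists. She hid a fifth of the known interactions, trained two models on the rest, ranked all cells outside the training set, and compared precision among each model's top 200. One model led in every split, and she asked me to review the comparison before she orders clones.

First check whether any candidate pairs a protein with itself. Here none can, because the rows and columns hold different proteins, so her comparison stands.

The check matters when a set of proteins is scored against itself. Self-pairs can be positive tens of times more often than other pairs, so a model that favors them may win both cross-validation and retesting while finding few new partners. Every hit in her table already joins two different proteins. She should keep the precision values as calculated and order clones from the leading model's list.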